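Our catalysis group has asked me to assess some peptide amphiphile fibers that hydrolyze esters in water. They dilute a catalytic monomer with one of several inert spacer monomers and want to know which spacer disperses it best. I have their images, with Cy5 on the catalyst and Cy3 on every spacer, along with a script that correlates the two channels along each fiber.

I cannot assume that consistent labeling makes this fair. Reversing the dyes can alter the correlation's mean and distribution, even at 5 mol% far from the β-sheet. I will image both arrangements separately and abandon image ranking if reversal reorders the spacers or rivals their differences. My qualitative ranking will come from unlabeled fibers, where two signs of mixing should agree. Circular dichroism should depart from the composition-weighted pure signals, and the two monomers' hydrogen/deuterium exchange kinetics, followed by mass spectrometry, should converge.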